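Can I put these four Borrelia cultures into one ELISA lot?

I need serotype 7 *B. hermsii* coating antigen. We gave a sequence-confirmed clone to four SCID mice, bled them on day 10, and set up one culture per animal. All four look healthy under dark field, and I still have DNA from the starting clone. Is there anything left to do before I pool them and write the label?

Yes, type each one, because most are probably no longer pure serotype 7. Antibodies remove the founder, but switching happens with or without them. Amplify the vmp expression locus from all four and your saved DNA, then digest and sequence the products. Additional bands after complete digestion, or double peaks, suggest a mixture. Pool only those pure enough for your ELISA. Next time, bleed sooner. I would try day 3 and type several time points, since that suggestion is borrowed from immunocompetent mice and little is known about timing in SCID animals.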